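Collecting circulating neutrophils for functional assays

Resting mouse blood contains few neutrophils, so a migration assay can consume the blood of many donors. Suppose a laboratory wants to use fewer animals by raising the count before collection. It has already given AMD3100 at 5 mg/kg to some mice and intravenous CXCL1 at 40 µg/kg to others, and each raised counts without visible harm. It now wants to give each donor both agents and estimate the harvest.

Most people would first draw both agents into one syringe, since one loosens marrow retention and the other drives egress. At these doses, however, simultaneous injection can rapidly kill mice, even wild-type ones. Give AMD3100 first, wait 20 minutes, and then inject CXCL1 intravenously. Two syringes used back to back do not provide that gap.

The evidence for this hazard is thin, results differ among laboratories, and the risk in unirradiated donors is unquantified. Check the spaced schedule in a few mice, with humane endpoints agreed and continuous observation after CXCL1. If distress appears, stop and reconsider dose, route and interval.

To choose a harvest time, sample before dosing and one, two and three hours after CXCL1. Divide each absolute neutrophil count by that donor's baseline. Expect about 10 to 14 times baseline, against about 8 for either agent alone. The effects are roughly additive, so budget for at most twice the single-agent harvest, and set donor numbers from the pilot's absolute counts.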